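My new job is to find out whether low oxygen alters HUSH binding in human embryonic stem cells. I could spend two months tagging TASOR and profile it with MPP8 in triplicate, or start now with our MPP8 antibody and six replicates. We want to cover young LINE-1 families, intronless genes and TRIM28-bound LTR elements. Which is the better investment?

The faster route rests everything on one identifier in an unfamiliar state. Identifiers can cover more than one population, and repetition only measures the mixture more precisely. I remember that a surface-marker pair denoting conventional T cells in blood also picks out regulatory-looking cells in breast tumours, possibly cells in transition, which makes two lineages seem more closely related.

Here I'd be counting all MPP8 as HUSH, and so could overestimate the complex wherever another partner is present. That puts my LTR results in doubt.

MPP8 has HUSH-independent binding, notably at TRIM28-bound LTR elements. In mouse stem cells lacking WDR82, it increases even at true targets that are losing HUSH. Nobody should assume that low oxygen does the same, but six replicates couldn't exclude it.

I'll take the two months. I'll profile endogenous TASOR, the defining subunit, with MPP8 at both oxygen levels, compare their log2 changes at sites with and without TRIM28, and base occupancy claims on TASOR.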